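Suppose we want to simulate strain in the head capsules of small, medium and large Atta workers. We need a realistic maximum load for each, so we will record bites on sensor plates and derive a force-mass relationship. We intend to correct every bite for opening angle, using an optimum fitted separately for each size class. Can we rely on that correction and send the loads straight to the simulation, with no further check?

Should we correct for angle? Yes. Force depends on it, and there is a leaf-cutter species in which large workers are known to meet the plates at narrower angles, on average. Can we take the separate optima on trust? No. The fitted peak moves with size, but differences in muscle stress, activation or curve width could masquerade as that movement.

So here is the procedure. First, standardise the readings for sensor misalignment, sensor leverage and where the mandible makes contact.

Second, centre each class on a scanned specimen, with at least eight ants within about 25% of its mass. Its anatomy links opening angle to fibre length, L. Write muscle stress as σmax·exp[−β(1−L/Lopt)²], with σmax at 1.16 MPa and β at 5.34, and fit the angle at which L equals Lopt. Notice that we are lending every ant constants taken from the largest workers of a single species.

Third, divide each force by the fraction of peak that the model gives at its angle, and regress log force on log mass. You may be pleased to see less scatter and no remaining trend with angle. A shared curve might achieve both, so neither confirms your optima.

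Fourth, and this matters most, repeat the analysis with a shared optimum, and again with a shared optimum plus stress or curve shape that changes with size. Hold some bites back, and compare prediction errors as well as exponents. The more a model places large ants below their peak, relative to small ones, the steeper its exponent will be.

If the exponents agree, or one model predicts clearly better with its peaks among the angles we sampled, we take our loads from the simplest model that predicts best. If not, we report the range of exponents and run each head at both its lowest and its highest estimated load.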